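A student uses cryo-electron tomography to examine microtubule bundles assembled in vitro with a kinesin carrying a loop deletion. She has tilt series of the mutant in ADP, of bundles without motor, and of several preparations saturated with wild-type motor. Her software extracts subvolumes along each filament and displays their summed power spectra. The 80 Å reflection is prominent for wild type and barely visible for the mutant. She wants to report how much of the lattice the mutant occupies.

A quick report of "mostly unbound" could mistake a full coat of moving heads for an empty lattice.

**Question 1. Why can she not convert the reflection directly into occupancy?**

Tomograms obey the same Fourier relationships as single images, so the reflection reports only density that repeats regularly. Its intensity goes approximately as f² × exp(−4π²σ²/80²), with f the occupied fraction and σ the root-mean-square axial displacement in ångströms. A displacement near 15 Å costs as much signal as losing half the motors. Dividing by the 40 Å reflection leaves this ambiguity in place. Nor does ADP prove that binding is sparse, because a mutation can break the link between nucleotide and affinity.

**Question 2. How should she measure it?**

She should measure the total motor density beside the wall. First she inspects the tomograms for a ragged coat, and counts and removes damaged filaments. She then aligns and averages subvolumes without choosing those that look decorated. Samples and controls must match in imaging conditions, protofilament number, defocus and orientation to the missing wedge, with neighboring filaments masked out.

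Next she collapses each average along its axis, scales it to the tubulin wall, and integrates an outer shell to get M. The shell must be thick enough to contain blurred heads, since peak height also drops with motion. Coverage is C = (M − M_bare)/(M_saturated − M_bare). She resamples whole tomograms for uncertainty and sets her threshold from the variation among saturated preparations. Only then does she compare the reflection with the controls to assess order.

**Question 3. What may she conclude, and what needs confirming?**

High C with her faint reflection indicates abundant, disordered motors, which will probably average to a blurry map. Low C suggests sparse binding, although extremely mobile heads can go undetected. The score remains a proposal, so she should test either outcome by pelleting the motor with microtubules in the same ADP buffer, alongside motor spun alone.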